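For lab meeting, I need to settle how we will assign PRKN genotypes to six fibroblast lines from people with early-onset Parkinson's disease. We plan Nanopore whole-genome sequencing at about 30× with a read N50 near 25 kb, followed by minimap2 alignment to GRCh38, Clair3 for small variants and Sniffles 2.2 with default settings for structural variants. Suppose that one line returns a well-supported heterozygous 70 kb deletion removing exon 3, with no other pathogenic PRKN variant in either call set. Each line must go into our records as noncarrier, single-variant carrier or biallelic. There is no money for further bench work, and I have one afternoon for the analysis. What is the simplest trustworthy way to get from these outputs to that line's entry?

The obvious entry is single-variant carrier, but that depends on the absence of a second allele. In early-onset disease, one pathogenic PRKN variant makes a hidden second one a serious possibility.

Low coverage is an unlikely explanation, since 30× gives about 30/2 = 15 reads per haplotype, and Clair3 should find most coding variants. Reads also need not span an entire rearrangement, because split alignments reveal its junctions.

The harder question is whether detecting this deletion shows that the caller would detect everything else. It does not. Sniffles checks large deletions and duplications against the expected depth change, and PRKN is prone to both. A duplication on the other chromosome that overlaps the deletion could have its depth gain partly cancelled and be filtered out. A very large inversion, with one breakpoint far outside the gene and no depth change, could also be missed. Neither is known to be present, but both should leave junction reads in the existing alignment.

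The plan is therefore to inspect the reads before making the entry. Open the whole of PRKN and its flanks in IGV, with supplementary alignments linked, and look for depth steps and clusters of split or clipped reads beyond the two deletion breakpoints, following any to their partners. Rerunning Sniffles on chromosome 6 with --no-qc will list rejected candidates to guide this. It fits within an afternoon.

If nothing further appears, record single-variant carrier. If a second disruptive variant appears, record biallelic when overlap or read phasing places it on the other chromosome, and mark that entry as presumed if phase is unresolved. Carrier is the somewhat likelier outcome, but it is trustworthy only after this review, and even then a cryptic intronic variant remains possible.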